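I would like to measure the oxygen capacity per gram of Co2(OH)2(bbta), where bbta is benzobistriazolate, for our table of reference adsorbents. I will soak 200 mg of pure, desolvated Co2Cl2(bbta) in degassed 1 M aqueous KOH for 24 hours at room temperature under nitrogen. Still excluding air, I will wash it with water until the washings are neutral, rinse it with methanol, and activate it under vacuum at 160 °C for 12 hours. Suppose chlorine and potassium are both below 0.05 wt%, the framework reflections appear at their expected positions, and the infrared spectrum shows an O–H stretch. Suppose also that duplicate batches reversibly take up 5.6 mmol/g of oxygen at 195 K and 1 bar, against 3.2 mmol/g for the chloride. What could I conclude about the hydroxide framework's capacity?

Co2(OH)2(bbta) has a formula mass of about 310, giving 6.45 mmol of cobalt per gram, so your uptake corresponds to 0.87 oxygen molecules per cobalt. The chloride manages about 0.55. Replacing chloride with the lighter hydroxide would by itself raise 3.2 to only 3.6 mmol/g, so the improvement is real. Reversibility argues against permanent oxidation, and the analyses exclude appreciable unexchanged chloride or trapped potassium salts.

But is everything you weigh still framework? Your 200 mg contains only 1.15 mmol of chloride, while every 10 mL of the bath supplies 10 mmol of hydroxide. Exchange barely depletes it, leaving the solid near pH 14 for a day. Triazolate frameworks tolerate base comparatively well, but cobalt hydroxide is very insoluble, and the deprotonated linker can dissolve. Some framework could therefore decompose, with the linker washing away and cobalt hydroxide or oxide remaining, although laboratories differ on whether KOH leaves significant residue.

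None of your checks excludes that. Such a residue contains neither chlorine nor potassium, can show an O–H stretch, and may be too poorly crystalline to diffract noticeably. The surviving framework would keep its reflections in the same positions, and duplicate batches would repeat the same damage.

The residue would add weight while taking up little oxygen. If it made up 10% or 20% of the sample, the framework's true capacity would be 6.2 or 7.0 mmol/g. Being near one oxygen per cobalt argues against wholesale destruction, but it does not establish purity, because physical adsorption in the pores also contributes at 195 K and 1 bar.

You could conclude that this preparation takes up 5.6 mmol/g, and treat that as a probable lower bound for the pure framework. I am confident it outperforms the chloride, but cannot say how much decomposition has occurred, if any. Before entering a reference value, measure nitrogen and cobalt in the activated solid. A molar ratio of three, with about 27 wt% nitrogen, would support the figure, while a clear nitrogen deficit would call for a milder exchange.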